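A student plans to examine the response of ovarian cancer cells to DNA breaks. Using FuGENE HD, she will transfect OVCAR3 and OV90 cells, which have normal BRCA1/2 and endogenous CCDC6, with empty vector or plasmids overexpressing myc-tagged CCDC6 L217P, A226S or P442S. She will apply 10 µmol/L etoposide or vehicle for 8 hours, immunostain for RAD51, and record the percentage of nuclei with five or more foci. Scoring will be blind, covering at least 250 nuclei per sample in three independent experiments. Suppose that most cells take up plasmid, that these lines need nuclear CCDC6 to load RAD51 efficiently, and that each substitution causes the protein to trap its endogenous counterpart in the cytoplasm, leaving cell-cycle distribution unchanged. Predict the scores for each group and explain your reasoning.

I'll start with how many nuclei could score. RAD51 loads mainly in S and G2, which hold roughly half the cells. Etoposide at 10 µmol/L produces breaks within minutes, and resection and loading take a few hours, so eight hours is enough. That suggests a ceiling near 40–60% positive, against a spontaneous background of perhaps 5–15%.

Next I wonder whether trapping can keep up. A strong plasmid promoter should supply several times the endogenous protein, so the mutant is unlikely to run out, and the usual 24–48 hours of expression gives time to deplete the nuclear pool. Untransfected cells set a floor, though. If 70% express the mutant and their score falls from 50% to 15%, while the rest stay at 50%, the whole sample reads about 25%. That dilution still leaves a clear difference.

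Could excess CCDC6 suppress foci regardless of mutation? Empty vector doesn't control for that. To explain a halving by itself, however, surplus protein would have to sequester much of some limiting repair partner, and nothing here points to that. These mutants already remove a required factor from the nucleus, so any added burden would deepen the drop without reversing it. A wild-type myc-CCDC6 arm would help attribute the effect to the substitutions, but the prediction doesn't depend on it.

I therefore expect, as rough estimates in both OVCAR3 and OV90, about 5–15% positive nuclei with empty vector and vehicle, rising to 40–60% with etoposide. L217P, A226S and P442S should each score at or slightly below that baseline with vehicle and reach only about 15–30% with etoposide, with no basis for ranking them. Each acts as a dominant negative, keeping endogenous CCDC6 out of the nucleus and impairing RAD51 loading despite normal BRCA1/2 and an unchanged cell cycle.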